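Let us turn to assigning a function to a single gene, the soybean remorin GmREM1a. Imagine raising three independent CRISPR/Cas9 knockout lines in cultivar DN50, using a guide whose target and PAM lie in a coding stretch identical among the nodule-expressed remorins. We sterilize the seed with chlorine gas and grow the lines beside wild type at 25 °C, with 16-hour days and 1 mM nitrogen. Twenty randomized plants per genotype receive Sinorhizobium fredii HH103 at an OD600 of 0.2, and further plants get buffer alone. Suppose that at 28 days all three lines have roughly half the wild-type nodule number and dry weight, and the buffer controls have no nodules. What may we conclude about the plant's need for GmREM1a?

What do nodule number and dry weight actually respond to? They reflect everything that differs between these lines and wild type. The bare buffer controls argue against stray rhizobia, and the shared conditions and randomization make an environmental explanation unlikely, so I believe the defect is real and genetic.

I first wonder about incidental mutations from tissue culture, transgene insertion or occasional cutting at mismatched sites. These could affect one line, but they would have to produce a similar halving in three independent lines, which is unlikely.

The guide is a different matter. Its target and PAM are identical among the nodule-expressed remorins, so Cas9 has a perfect site in each of those genes. Editing efficiency may vary between loci, but lines selected for successful GmREM1a knockout are likely to carry mutations in its relatives too. Independent lines offer no protection, because the same guide exposes the same genes every time. These relatives are also among the likeliest genes to affect nodulation.

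So what would I see if GmREM1a were entirely dispensable? If another targeted remorin were needed, or if several covered for one another and were lost together, I could see exactly this halving in all three lines. The readout cannot distinguish those cases from a specific requirement for GmREM1a.

I would conclude only that the edited lines nodulate poorly, probably through loss of one or more nodule-expressed remorins. We have not shown that the plant needs GmREM1a itself. I would sequence every matching locus in each line, then obtain single mutants with a gene-specific guide or by backcrossing away the other edits and Cas9. A defect in those mutants, rescued by native-promoter GmREM1a, would establish the requirement. Rescuing the present lines alone could merely reflect redundancy.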